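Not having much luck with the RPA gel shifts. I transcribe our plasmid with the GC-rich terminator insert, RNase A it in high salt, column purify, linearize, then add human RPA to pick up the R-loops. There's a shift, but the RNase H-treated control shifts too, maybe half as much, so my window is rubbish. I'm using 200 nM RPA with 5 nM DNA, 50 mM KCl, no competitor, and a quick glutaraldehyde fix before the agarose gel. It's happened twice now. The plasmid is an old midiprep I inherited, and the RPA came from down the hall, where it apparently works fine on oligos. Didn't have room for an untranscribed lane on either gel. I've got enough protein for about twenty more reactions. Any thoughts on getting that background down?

My first suspect is the midiprep, since RPA will bind any denatured, gapped or contaminating single-stranded DNA regardless of RNase H. In order, I'd consider these:

1. The DNA is poor. Look for smearing or a fast band that resists linearization. Make a fresh prep with lysis under five minutes.
2. The binding conditions are too permissive. At low salt, 200 nM RPA can open duplex ends and AT-rich stretches, which glutaraldehyde then traps. Try 25 to 75 nM RPA in 100 to 150 mM KCl.
3. Hybrids are surviving. Digest after the column, in RNase H buffer, with about 5 units per µg for an hour at 37 °C.

Spend two reactions on untranscribed old and fresh DNA, both linearized, under your current conditions. If only the old shifts, it's the prep. If both do, it's the conditions. If neither does, suspect incomplete digestion or leftover RNA. Include processed samples without RPA too, because carried-over RNase A can shift DNA itself. Proteinase K before the column fixes that.

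Then spend six on fresh, transcribed DNA with and without RNase H, at 25, 50 and 100 nM RPA in 125 mM KCl. That leaves at least twelve. If the window stays poor and you only need to detect R-loops, switch to an S9.6 shift.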